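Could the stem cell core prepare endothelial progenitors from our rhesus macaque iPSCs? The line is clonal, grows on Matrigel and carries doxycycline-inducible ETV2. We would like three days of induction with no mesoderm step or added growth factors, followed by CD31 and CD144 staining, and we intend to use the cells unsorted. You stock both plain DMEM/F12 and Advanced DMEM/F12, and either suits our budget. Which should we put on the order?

These two sound like grades of one product, but one has supplements built in. Additives that help cells thrive can also influence which cells a culture ends up containing. When a single forced signal has to convert the entire population, the more supportive recipe may therefore give the more mixed result.

The Advanced formulation includes insulin, among other extras. In human pluripotent cells induced with ETV2 alone, it gives around 30% double-positive cells, against over 90% in the plain formulation. Adding insulin lowers purity, although the gap is not fully explained. We suspect that macaque cells will behave similarly, which would leave your unsorted preparation heavily contaminated, but we can't assume that the human figures apply.

Put down plain, insulin-free DMEM/F12, and let us pilot it first. We'll start from the human conditions, seeding 1, 2 and 3 million cells per six-well well to obtain a nearly confluent layer the next day. After rinsing, we'll feed 1 µg/mL doxycycline daily for 72 hours, with no ITS or standard B-27. Matched wells in Advanced medium will test the suspicion, and should be less pure if it is right. We'll also count viable cells, since the plain medium gives no net growth in human cultures, and size your order from that recovery.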